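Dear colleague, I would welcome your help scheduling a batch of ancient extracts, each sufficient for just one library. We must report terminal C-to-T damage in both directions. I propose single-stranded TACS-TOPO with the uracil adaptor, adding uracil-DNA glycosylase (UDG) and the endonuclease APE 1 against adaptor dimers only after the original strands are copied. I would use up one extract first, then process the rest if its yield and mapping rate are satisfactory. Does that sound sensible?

Most people would start with just such a pilot, and it would reassure them wrongly. Ancient TACS-TOPO libraries prepared as you describe have normal yield and mapping, and keep their 5′ damage, yet their 3′ C-to-T is gone. Delaying digestion until after copying does not save it.

With one attempt per extract, I would proceed as follows.

1. Remove UDG and APE 1 from the schedule, and reorder the first adaptor with a dSpacer, a stable residue missing its base, instead of the uracil near the 5′ end. Ask for a short, 5′-phosphorylated, HPLC-purified oligo.
2. Dispense 1 µL of 25 µM adaptor per 25 µL ligation, then copy with Taq.
3. Amplify using a uracil-tolerant polymerase, starting with 72°C for five minutes before any denaturation.
4. Look for dimers on a gel, as this design restrains them less well at very low input.

This retains both damage curves at broadly unchanged yield and mapping rate. Keep the extracts frozen until the new adaptor arrives.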